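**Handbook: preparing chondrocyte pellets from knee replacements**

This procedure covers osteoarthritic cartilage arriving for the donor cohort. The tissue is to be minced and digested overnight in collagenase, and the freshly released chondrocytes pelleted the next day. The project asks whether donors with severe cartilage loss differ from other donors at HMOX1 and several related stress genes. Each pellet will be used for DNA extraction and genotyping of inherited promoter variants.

Use the ordinary digest on unfixed tissue. Overnight isolation is a problem when the cells are meant to show what they were expressing in the joint. Living chondrocytes change their RNA and protein levels in collagenase, HMOX1 protein very strongly, which is why cartilage for cellular proteomics is lightly fixed first. These pellets are for genotyping. A donor's alleles stay the same however actively the gene is expressed.

1. **Check the donor code and handle one specimen at a time.** Swapped or mixed samples will give incorrect genotypes.
2. **Shave off the cartilage with a fresh blade and rinse it in PBS.** A new blade prevents carryover between donors, and rinsing removes blood and debris.
3. **Mince about 1.5 g and proceed without fixative.** Small fragments digest more evenly. Paraformaldehyde would protect nothing relevant here, and its crosslinks can hinder DNA recovery.
4. **Incubate in 0.1% pronase for 1 hour at 37°C.** Prepare it in high-glucose DMEM with 10% fetal bovine serum. This opens the matrix for the next enzyme.
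5. **Replace with 0.1% type I collagenase in the same medium.** Agitate overnight at 37°C to break down the collagen and free the cells.
6. **Strain the suspension, pellet the cells, and wash twice in PBS.** This clears leftover matrix, enzymes and serum before extraction.
7. **Extract genomic DNA with the standard kit.** Measure its concentration and purity so that every reaction receives a suitable input.
8. **Run the genotyping assays with known-genotype and no-template controls.** These check allele calling and reveal contamination. Repeat any ambiguous call from the stored DNA.
9. **Enter the calls in the cohort record.** They need no adjustment for the night in collagenase, so accept those that pass the usual quality checks and compare the donor groups as planned.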